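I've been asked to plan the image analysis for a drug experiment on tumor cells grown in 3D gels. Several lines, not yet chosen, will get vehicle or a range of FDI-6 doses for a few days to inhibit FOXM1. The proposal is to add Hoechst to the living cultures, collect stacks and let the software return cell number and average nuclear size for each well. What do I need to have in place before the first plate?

The software will equate a stained nucleus with a cell, and that worries me with this compound. In gel-grown 786-O renal carcinoma cells, three days at 135 µM leaves roughly half the cells with no nucleus visible by live Hoechst. I can't assume that figure for other lines or lower doses. If ours behave similarly, though, I'd overstate cell loss and measure size only in the nuclei that still stain.

So I need to see the cells independently of their DNA. For each line, I'll take the top dose and vehicle at the last time point. They'll get 30 minutes in 2 µM calcein-AM, to fill live bodies, and 4 µM ethidium homodimer-1, to mark dead cells, with 5 µg/mL Hoechst 33342 present for the final 8 minutes. I'll overlay everything on transmitted light and inspect about 100 cells per condition, focusing through each so that I don't miss a nucleus in another plane.

Suppose treated bodies lack Hoechst while equally deep controls stain well. My first attempt will be to outline bodies from calcein with no nucleus required, adding any seen only by ethidium or transmitted light. Calcein outlines colonies adequately, but its recovery of these affected cells is unproven, so I'll compare it with blinded hand counts. I'll leave roundness filters off, since the cells can be thin and protruding, and list inseparable clusters as colonies.

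Each DNA piece will belong to the body around it, which stops fragments becoming extra cells. Beside nuclear size, I'll give the fractions of cells with undetectable and fragmented nuclei.

Then I'll wash, fix, permeabilize and apply a far-red DNA dye. If the missing nuclei appear, we'll adopt that protocol. If they stay undetectable beside well-stained controls, I'll report nuclear loss and test viability separately.

I'll book the overlay first, and keep the proposed analysis if nearly every cell shows one nucleus under every treatment.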